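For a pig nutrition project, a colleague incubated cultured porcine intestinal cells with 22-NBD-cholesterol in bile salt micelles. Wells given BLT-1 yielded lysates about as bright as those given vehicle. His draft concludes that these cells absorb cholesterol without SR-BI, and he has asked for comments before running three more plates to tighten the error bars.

Repeat the comparison with 21-methylpyrenyl-cholesterol or radiolabelled cholesterol before keeping that conclusion. The NBD analogue can miss a large receptor contribution. In micelle-fed Caco-2 cells, BLT-1 can remove over 60% of pyrene probe uptake while NBD remains at essentially the vehicle level. Additional plates would only measure such a null more precisely.

First, offer each probe at 5 µM in lipid mixtures with 2 or 5 mM taurocholate for three hours. A steep rise at 5 mM indicates carrier dependence, whereas a slight one suggests bypass. Next, pilot 10 µM BLT-1. A fall in the carrier-dependent tracer alone supports specific inhibition, and its effect and variance should set the replicate number. If both fall, see whether that persists without SR-BI. If neither does, verify the inhibitor and receptor expression.

The evidence is limited and differs between labs, so pig cells need their own validation. Do not label NBD passive until you have also tried ezetimibe and SR-BI or NPC1L1 knockdown. Its uptake can decline in SR-BI-deleted mouse macrophages and in Caco-2 cells given high ezetimibe doses.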